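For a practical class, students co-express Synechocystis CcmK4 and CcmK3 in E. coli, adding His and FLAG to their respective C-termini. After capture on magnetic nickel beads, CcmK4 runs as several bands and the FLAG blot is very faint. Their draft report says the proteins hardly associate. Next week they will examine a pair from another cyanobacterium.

Question 1: Why is their conclusion premature?

Answer: Their design underreports association. C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags weaken the partner signal.

Question 2: What should they build instead?

Answer: They should pair N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3.

Question 3: Will that layout suit next week's pair?

Answer: It may not, since the evidence is qualitative and specific to these proteins. They should co-express all four tag-position combinations beside a control of His-tagged plus FLAG-tagged bait, then choose intact, abundant bait with the strongest partner signal.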